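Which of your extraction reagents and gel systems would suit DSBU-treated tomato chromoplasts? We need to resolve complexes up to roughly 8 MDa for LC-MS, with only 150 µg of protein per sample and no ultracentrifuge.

SDS extraction with a large-pore gel is my first choice, and it needs no ultracentrifuge. DSBU-treated chloroplasts resist digitonin, and dodecyl maltoside recovers little above 2 MDa. SDS extracts more while the cross-links hold assemblies together. I don't supply reagents, but these are all widely available.

1. Quench the DSBU (ideally about 1 mM) with 20–50 mM Tris for 15 minutes and pellet the chromoplasts.
2. Resuspend at about 3 mg/mL in 50 mM imidazole, 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA, pH 7.0. Extract with 1% SDS for 20 minutes at room temperature.
3. Clear at 20,000 g for two minutes. Avoid both the pellet and any floating pigmented lipid, which causes streaking.
4. Add glycerol to 10% but no Coomassie, since SDS supplies the charge. Load about 50 µg, leaving enough for a repeat.
5. Run a 3–8% gradient with 0.1% SDS replacing Coomassie in the cathode buffer, ramping to 100 V over 45 minutes, then 460 V over 18 hours. Cut 30–48 slices, including the well, and allow for DSBU modifications and extra missed cleavages in the search.

Chromoplasts are rich in lipid and may extract differently, so first compare SDS with digitonin (2.5, 5 and 10 g/g, on a separate blue native gel) using pooled 10 µg aliquots. Judge by high-mass MS signal, since SDS lanes can stain faintly. Check that this signal in SDS depends on cross-linking, and treat masses as apparent.

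Precast 3–12% NativePAGE gels are more reproducible, although 8 MDa falls in their compressed top region. If complexes stall, reduce the DSBU or use 2.5% acrylamide with 0.5% agarose.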